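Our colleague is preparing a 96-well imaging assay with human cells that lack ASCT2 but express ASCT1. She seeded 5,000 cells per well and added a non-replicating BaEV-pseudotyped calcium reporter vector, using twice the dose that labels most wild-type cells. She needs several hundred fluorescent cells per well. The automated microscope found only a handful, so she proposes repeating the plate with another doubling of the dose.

Nearly dark wells arise when a dose established on cells with ASCT2 is applied to cells relying on human ASCT1. Although ASCT1 is a listed BaEV receptor, effective titre through it can be roughly a thousandfold lower. Another doubling would only turn one handful into two. She should deliver the reporter with VSV-G. If BaEV is essential, she should first image a dose series on this exact clone, with wild-type and receptor-free controls, and plan from the background-subtracted positive fraction. The gap varies between clones, so it needs measuring.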